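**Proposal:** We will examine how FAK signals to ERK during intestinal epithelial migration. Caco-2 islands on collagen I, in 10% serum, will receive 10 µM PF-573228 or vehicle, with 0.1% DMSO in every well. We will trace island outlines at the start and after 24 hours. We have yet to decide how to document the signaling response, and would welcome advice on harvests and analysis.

**Review:** Solvent effects are the usual objection, but equal DMSO in all wells takes care of them.

My concern is that you will hold down one part of an interconnected system for a long time and ask about another. People generally allow for two outcomes, a decline or little change because other inputs compensate. Yet a block can also release restraints, sending the output higher than it began. Here the block is on FAK and the output is ERK. An analysis built to detect a decrease would miss a rise, or lead you to discard a working inhibitor.

Under your conditions, expect phospho-ERK to exceed vehicle within an hour, and perhaps approach double by the next day, even as FAK phosphorylation and migration decline. Lost negative feedback is an untested explanation, and off-target activity is possible. Other laboratories see a fall or no change in other cells, so establish the direction in yours.

I suggest harvesting at 1 and 24 hours, each with its own vehicle wells. Blot FAK-pY397, phospho-ERK and both total proteins, and divide each treated phospho/total ratio by the vehicle ratio. Use two-sided tests, and set replicate numbers from a pilot, allowing for extra noise in late ERK readings. Judge inhibition by pY397. If ERK does overshoot, run a dose series and an unrelated inhibitor or FAK knockdown before attributing it to feedback.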